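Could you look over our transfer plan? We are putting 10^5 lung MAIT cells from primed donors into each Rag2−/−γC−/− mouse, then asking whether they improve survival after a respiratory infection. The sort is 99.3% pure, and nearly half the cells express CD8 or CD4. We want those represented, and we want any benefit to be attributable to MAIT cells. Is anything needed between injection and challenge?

Yes. Stray conventional T cells can expand to roughly a tenth of the graft. Give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 6, stop, and challenge from day 14.

Although your MAIT cells bear these targets, expect the contaminants to disappear while eventual MAIT frequency and the CD4+, CD8+ and double-negative split stay largely intact. Brief targeting need not leave a lasting deficit in an expanding population. The evidence is narrow, so confirm counts and subsets against untreated recipients, and include antibody-only hosts.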